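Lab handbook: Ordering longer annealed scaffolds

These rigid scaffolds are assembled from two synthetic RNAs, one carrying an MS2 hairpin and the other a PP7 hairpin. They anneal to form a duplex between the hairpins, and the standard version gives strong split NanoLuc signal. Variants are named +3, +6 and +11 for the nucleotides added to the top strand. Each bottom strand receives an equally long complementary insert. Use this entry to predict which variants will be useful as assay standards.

1. Multiply the number in the name by 33 degrees. Halving is needed when a nucleotide count covers both strands of a helix. Our names count only the top strand, so each nucleotide already represents one pair and the ordinary calculation holds.

2. Record about 100, 200 and 365 degrees for the three variants. At 0.28 nm per pair, they add about 0.8, 1.7 and 3.1 nm.

3. Prefer +11, because it restores the original orientation, although distance may reduce its brightness. Expect +6 to be darkest, since it lies near a half turn.

4. Confirm folding and annealing, because an unassembled scaffold is also dark.

5. Measure neighboring lengths and both hairpin orders. The angles are approximate, and the link to brightness comes from a different scaffold family.

6. Titrate with the low-affinity SmBiT reporter and compare matched amounts over wells without RNA, since excess scaffold lowers signal. Include single hairpins and a binding mutant as dark controls, and a flexible tag as a benchmark.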